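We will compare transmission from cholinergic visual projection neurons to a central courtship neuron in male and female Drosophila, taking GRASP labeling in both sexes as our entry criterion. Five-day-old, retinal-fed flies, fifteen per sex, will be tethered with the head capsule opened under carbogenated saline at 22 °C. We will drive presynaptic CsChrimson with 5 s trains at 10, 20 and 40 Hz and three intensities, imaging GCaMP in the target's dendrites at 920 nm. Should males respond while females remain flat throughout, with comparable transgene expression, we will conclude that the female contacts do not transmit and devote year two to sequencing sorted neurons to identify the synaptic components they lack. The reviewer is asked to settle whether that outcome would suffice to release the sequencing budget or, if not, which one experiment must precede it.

The question is what else could leave a female trace flat. Poor retinal loading or inadequate light is unlikely, since identically treated males respond and expression is comparable. A badly chosen stimulus is also unlikely across nine conditions with 5 s trains. The 920 nm beam can weakly excite CsChrimson, but it would do so in both sexes. GRASP might mark apposition without working synapses, though that is compatible with your hypothesis.

What I cannot dismiss is the gap between transmission and calcium. GCaMP can miss a small or shunted depolarization, and it shows inhibition poorly in a quiet cell. You are also driving a population of projection neurons in an intact circuit, so you may recruit inhibitory neurons that converge on the target. If that inhibition is stronger in females, or their target is less excitable, normal cholinergic synapses could give no signal. Your stimulus range does not exclude this, because inhibition can grow along with excitation. You would then spend a year seeking synaptic components that were never missing.

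Repeating the imaging in picrotoxin would be easy, and a response would be informative, but another flat trace would leave subthreshold transmission open. Measuring synaptic current addresses both possibilities.

I am confident that the imaging outcome alone should not release the budget, although I cannot predict whether the female contacts work. First make whole-cell voltage-clamp recordings from the target in both sexes during brief CsChrimson pulses, using tetrodotoxin to suppress polysynaptic input and picrotoxin to block fast inhibition. The males will show whether light still evokes release under these conditions and whether the current is detectable at the soma. A short-latency inward current in females, abolished by a nicotinic antagonist, would refute your conclusion. Fund the sequencing if that current is clear in males and absent from equally good female recordings.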